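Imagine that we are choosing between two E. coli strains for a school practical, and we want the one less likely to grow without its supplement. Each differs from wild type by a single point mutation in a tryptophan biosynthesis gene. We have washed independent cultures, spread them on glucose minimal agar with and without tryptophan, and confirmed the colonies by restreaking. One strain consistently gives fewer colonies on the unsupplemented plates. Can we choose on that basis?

Divide confirmed revertants by viable cells plated for each culture, and compare the strains with a confidence interval. You would need a parallel set of osmotically protective plates if the missing nutrient were a wall precursor, such as D-alanine, because escapees with flimsy walls could burst uncounted. Tryptophan, however, is needed for protein, and both strains have intact wall synthesis. Their revertants have no special reason to burst, so our ordinary plates answer the question. If the interval supports a difference, take the strain that reverts less often.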